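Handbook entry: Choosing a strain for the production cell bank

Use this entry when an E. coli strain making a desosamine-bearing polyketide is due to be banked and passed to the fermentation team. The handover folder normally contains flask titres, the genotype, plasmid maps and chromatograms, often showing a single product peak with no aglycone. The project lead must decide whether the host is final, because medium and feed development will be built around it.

Do not approve the host on conversion alone. Sugar genes can depress total polyketide output severely without leaving any aglycone behind. Steps 2 and 3 matter most.

1. Calibrate glycoside and aglycone individually, and measure recovery from spiked broth. The amino sugar alters both ionization and extraction, so peak areas are not comparable.

2. Culture the candidate alongside a matched strain without sugar genes. Calculate R = (candidate glycoside + candidate aglycone) / control aglycone, in molar concentrations. This exposes losses that the candidate's chromatogram cannot show. If R is far below one, postpone banking. If it is near one, go to step 6.

3. Knock out rmlC, wecDE and vioAB wherever present, because they draw off TDP-4-keto-6-deoxy-D-glucose. Leave rmlA and rmlB to supply it. This can bring roughly ten times more product, even from a strain that already glycosylates everything.

4. Assay new strains at the normal dilution and at further 1:10 and 1:100 dilutions. Cover 0.5 to 30 times the parent titre, or 100 times for stacked changes, because a saturated detector hides improvements.

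5. Try an additional plasmid copy of the sugar operon in the knockout host, where more enzyme may make use of the spared precursor. Cutting copy number to relieve burden is no substitute for the knockouts and can lower titre.

6. Tune the editing thioesterase and restore native docking domains if they were replaced. These come later because each tends to give less than twofold, although they can compound the earlier gains.

7. Compare every derivative with its parent using three biological replicates, and recalculate R. Bank the strain with the highest absolute glycoside titre, since poor producers can also show perfect conversion.

Give the fermentation team measured titres only, as 1/R is no forecast. These expectations rest on limited flask experience, and the cause of the lost output is unknown.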